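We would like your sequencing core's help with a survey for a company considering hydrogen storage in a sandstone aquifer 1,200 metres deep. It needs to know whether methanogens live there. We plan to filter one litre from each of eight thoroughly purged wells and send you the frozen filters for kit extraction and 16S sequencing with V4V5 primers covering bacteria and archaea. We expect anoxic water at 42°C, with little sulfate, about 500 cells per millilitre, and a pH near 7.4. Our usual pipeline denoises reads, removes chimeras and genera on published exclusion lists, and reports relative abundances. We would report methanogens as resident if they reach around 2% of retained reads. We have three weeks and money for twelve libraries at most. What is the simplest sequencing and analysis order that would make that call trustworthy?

How much material would I receive? At 500 cells per millilitre, 1,000 millilitres gives 500,000 cells. Assuming 2 femtograms each, that is 500,000 × 2 femtograms, or one nanogram of DNA before losses, little enough for background DNA to matter.

Could I see 2% methanogens without residents? Thorough purging makes stagnant well water an unlikely source, and warm, anoxic, low-sulfate water suits them. They are unusual kit contaminants, but carryover from equipment or other samples remains possible, and exclusion lists cannot detect it.

Could the lists themselves produce that figure? Yes, because they include genera that also inhabit groundwater. With 20 methanogen reads among 10,000, removing 9,000 others turns 20/10,000, or 0.2%, into 20/1,000, or 2%. The verdict would change with no change in methanogens.

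Could I miss real residents? The primers cover archaea, so gross primer failure is unlikely. However, tough cell walls might resist extraction, and a population well below 2% could still grow once hydrogen arrives.

What would I order, then? I would sequence the eight wells in one batch and spend the four remaining libraries on two precautions. Three would be blanks: two of sterile, DNA-free water passed through your field equipment, and one unused filter, all extracted and sequenced even without a visible PCR product. The last would be a filter carrying about 500,000 mock-community cells, including 2% of a distinguishable, tough-walled methanogen.

How would I make the call? I would denoise, remove chimeras and judge contaminants against those blanks, replacing both the lists and the 2% cutoff. Methanogen variants recurring across wells, well above blank read counts, would support residence. Their absence would mean "not detected" only if the mock worked. I think detection more likely than not, and would trust it as evidence of presence, though it would not establish activity.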